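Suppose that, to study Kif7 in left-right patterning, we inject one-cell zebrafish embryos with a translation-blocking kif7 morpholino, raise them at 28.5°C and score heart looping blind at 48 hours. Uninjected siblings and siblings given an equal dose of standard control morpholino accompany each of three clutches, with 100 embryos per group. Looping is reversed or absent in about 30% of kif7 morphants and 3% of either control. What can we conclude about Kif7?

A translation-blocking morpholino pairs with about 25 bases near the start codon and stops the ribosome from initiating. At injected doses it can also bind partly matching RNAs or trigger p53-dependent cell death, and these effects depend on its sequence. The standard control has a different sequence, so it tests for injection damage and general morpholino chemistry, but cannot reveal this oligo's off-target effects.

Could such effects produce 30% abnormal looping? They readily could. Normal looping needs a functional Kupffer's vesicle, an intact midline and a heart developing on schedule. Cell death, delay or oedema can leave hearts unlooped, and disturbing the vesicle or midline can reverse them. Blind scoring and three clutches make the tenfold difference convincing, but an off-target effect would reproduce just as well.

We can therefore conclude that this morpholino disrupts heart looping. Kif7 is a plausible cause, given its role in cilia and Hedgehog signalling, but its requirement is not established.

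To attribute the defect to Kif7, try rescuing it with kif7 mRNA lacking the morpholino binding site, and test a second, non-overlapping morpholino. Stronger evidence would come from kif7 mutants, ideally maternal-zygotic ones, since maternal product can mask a defect. Score reversed and unlooped hearts separately, and examine southpaw expression at about 18 to 20 somites to distinguish disturbed left-right patterning from a heart that simply failed to loop.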